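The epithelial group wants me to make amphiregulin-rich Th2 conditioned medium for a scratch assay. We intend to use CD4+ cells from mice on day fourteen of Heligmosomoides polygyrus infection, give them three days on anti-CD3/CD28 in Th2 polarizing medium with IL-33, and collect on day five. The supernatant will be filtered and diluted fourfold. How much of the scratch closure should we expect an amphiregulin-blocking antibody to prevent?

The assay depends on the producer cells reaching a particular mature state, yet we'd be putting already activated cells back through their initial activation. Sending cells through an earlier step again can change what they become, and so what they secrete, however healthy the culture looks.

These Th2 cells will have been primed by the worm, and the state I need is the ST2+, tissue-resident-like one. Anti-CD3/CD28 lowers its frequency and its numbers even in IL-33, for reasons still unexplained, and cells grown on the antibodies make very little amphiregulin. I therefore expect blockade to do little. The group might decide that Th2-derived amphiregulin doesn't matter for repair, when I had barely supplied any.

I should make the medium without receptor stimulation. Five days in uncoated wells with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 is sufficient, starting at 0.5 million cells/mL, with no need for IL-4 or anti-IFN-γ. Before anyone scratches a monolayer, I'll measure amphiregulin in the supernatant against an IL-2-only culture, which should secrete essentially none.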